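Anything tested only against its absence collects credit for merely being there. I met this twice in today's reading.

In jellyfish embryos, grafts with a gene knocked down are used to ask whether that gene orients neighbouring cells. But a badly seated graft can turn those cells without any knockdown, probably through strain or altered adhesion.

Likewise, a compound may slightly raise a protein's melting temperature only when one domain is present, suggesting a binding site. Detergent can do that too, probably by sticking weakly to greasy surfaces. Both claims need a dummy treatment.

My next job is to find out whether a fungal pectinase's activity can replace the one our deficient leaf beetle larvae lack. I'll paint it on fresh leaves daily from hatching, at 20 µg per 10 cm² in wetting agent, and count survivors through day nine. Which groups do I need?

I too am adding material, which may have effects whether or not it works as advertised. My graft is the painted protein, and my knockdown is its activity. The mechanism differs, since larvae shut out of leaf cells probably use surface protein as food. Against vehicle alone, a useless enzyme could pass for a partial replacement.

Because even this little protein partly rescues survival, I'll run equal masses of boiled enzyme and albumin beside active enzyme and vehicle, and verify the inactivation. I'll expect both to beat vehicle, and start from 60 larvae per group before allowing for cage effects. Albumin against vehicle will measure the protein benefit. Only survival above the boiled group will count as catalytic replacement.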